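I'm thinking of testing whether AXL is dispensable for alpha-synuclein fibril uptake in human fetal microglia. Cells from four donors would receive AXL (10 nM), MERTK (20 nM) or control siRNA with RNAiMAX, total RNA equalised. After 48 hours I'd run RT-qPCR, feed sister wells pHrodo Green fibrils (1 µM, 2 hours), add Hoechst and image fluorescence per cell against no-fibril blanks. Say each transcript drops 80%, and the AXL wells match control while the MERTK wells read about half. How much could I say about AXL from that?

At face value, uptake depends on MerTK and tolerates losing most AXL expression. Could the MERTK wells just be dying? They get more targeting siRNA, but total RNA is equalised, so transfection stress is shared. Reading per cell allows for cell loss, and Hoechst will reveal depleted or condensed nuclei. More importantly, your AXL conclusion rests on wells that match control, and toxicity would tend to lower their signal, so it doesn't explain that match.

The straightforward reading holds. An 80% reduction in AXL transcript leaves fibril uptake intact in an assay that responds to MERTK knockdown. That supports AXL being dispensable under these conditions, to the extent that its protein falls with the transcript.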